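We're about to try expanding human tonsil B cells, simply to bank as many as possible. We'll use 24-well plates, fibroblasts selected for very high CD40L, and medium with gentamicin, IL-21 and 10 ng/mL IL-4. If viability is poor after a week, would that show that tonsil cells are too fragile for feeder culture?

You would be judging a cell type by one cocktail of strong signals. Stimuli chosen for their separate benefits can be harmful together, and a single recipe can't distinguish delicate cells from an unsuitable mixture.

For blood B cells on CD40L feeders with IL-21, a tenth of your IL-4 dose can reduce survival and yield, and high CD40L increases the harm. Tonsil cells may respond differently, so this is only a suspicion, but you could abandon a good source because of your medium.

Split cells from several tonsils across four conditions: strong or weak feeders, each with or without IL-4. Hold feeder numbers equal and IL-21 at 10 ng/mL, then measure viability and absolute live counts in replicate wells on day seven. If the blood-cell pattern applies, withdrawing IL-4 should help, especially on the strong feeders. In that case, grow your bank with IL-21 alone.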